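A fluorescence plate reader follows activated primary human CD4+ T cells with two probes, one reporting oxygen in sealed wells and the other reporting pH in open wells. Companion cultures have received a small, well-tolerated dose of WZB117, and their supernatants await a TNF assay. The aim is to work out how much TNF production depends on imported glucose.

Any TNF loss reflects blocked import plus whatever else the drug does. In these cells, WZB117 can depress respiration from 1 µM, whereas stopping glycolysis takes about 100 µM, so a tolerated dose need not be selective.

To separate the effects, remove glucose and supply glutamine. With no import to block, any respiratory loss has another cause. Convert the probe signals to rates before and 25 minutes after adding vehicle or 1–100 µM drug. Dividing by baseline cancels cell number, and dividing by vehicle cancels drift:

Retained respiration = (after/before with drug)/(after/before with vehicle).

Next, 1 g/L glucose raises acidification, which 4.5 g/L 2-deoxyglucose should reverse. That rise represents glycolysis, so:

Inhibition = 1 − rise(drug)/rise(vehicle).

A usable dose therefore needs inhibition near one, with respiration and viability within vehicle variation. Expect that none may exist, and then measure TNF after glucose withdrawal and add-back instead. Laboratories disagree about these effects, so check both curves with your own donors, medium and exposure time.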